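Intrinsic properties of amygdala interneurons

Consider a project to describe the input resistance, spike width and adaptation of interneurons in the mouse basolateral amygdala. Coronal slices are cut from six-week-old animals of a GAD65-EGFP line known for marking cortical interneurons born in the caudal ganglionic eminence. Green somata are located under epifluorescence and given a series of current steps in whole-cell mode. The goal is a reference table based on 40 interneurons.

Fill every recorded cell with biocytin and establish its class without reference to its fluorescence. Although this reporter is selective in cortex, about one green cell in three in the basolateral amygdala appears to be a principal neuron. A table built from all green cells would be shifted toward principal neuron values.

Classify a cell as principal if it has densely spiny, pyramidal-like dendrites and stains for CaMKII. Accept it as an interneuron if its dendrites are sparsely spiny and its boutons contain VGAT. Soma size and firing cannot decide the matter, since CCK basket cells are also large and have fairly broad spikes. Tabulate principal and unresolved cells apart, and check whether adding the unresolved ones alters your conclusions.

The one-third figure rests on limited staining with a single antibody. Before recording, therefore, stain sections from several animals for CaMKII and interneuron markers, and calculate p as CaMKII-positive green cells divided by green cells examined. Forty interneurons require at least 40/(1 − p) recordings, or about 60 until p is known.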